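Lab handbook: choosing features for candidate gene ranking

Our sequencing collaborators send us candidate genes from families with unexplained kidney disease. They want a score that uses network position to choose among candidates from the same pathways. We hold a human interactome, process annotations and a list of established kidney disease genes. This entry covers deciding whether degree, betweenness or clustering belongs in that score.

1. Count known disease genes per broad process. Functions have characteristic topology, even after systematic screening or degree matching, so random controls can reward mere pathway membership.
2. Draw equally many annotated non-disease genes. Propose random swaps, keeping those that lower the summed squared differences in counts, until it plateaus. Swapping is necessary because genes carry multiple annotations.
3. Repeat independently 1,000 times to obtain a null distribution.
4. Compare each feature against matched and unmatched sets. Favour those that survive matching, because the others may only identify pathways your candidates already share.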